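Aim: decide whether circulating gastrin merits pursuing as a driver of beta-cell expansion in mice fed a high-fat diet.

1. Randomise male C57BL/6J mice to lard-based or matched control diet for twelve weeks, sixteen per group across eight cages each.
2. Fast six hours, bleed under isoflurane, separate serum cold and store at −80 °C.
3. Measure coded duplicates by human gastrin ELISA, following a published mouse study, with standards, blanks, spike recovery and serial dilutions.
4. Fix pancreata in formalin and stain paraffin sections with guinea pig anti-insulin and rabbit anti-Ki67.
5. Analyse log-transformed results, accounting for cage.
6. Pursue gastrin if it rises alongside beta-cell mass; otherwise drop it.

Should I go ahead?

The decision rests on the ELISA, so I start with what produces its colour. It reports antibody binding, and antibodies chosen for human gastrin are being asked to recognise a somewhat different peptide in mouse serum. They could miss mouse gastrin while responding to something else. Previous use in mice does not by itself establish specificity.

Cholecystokinin is an obvious candidate because it shares gastrin's amidated C-terminus and responds to fat. After a six-hour fast, though, it should be much scarcer than gastrin, so I doubt it would dominate. I worry more about serum proteins or lipoproteins that bind assay reagents and change with obesity. These could create a rise that tracks beta-cell mass simply because both follow the diet. Alternatively, a steady background could bury a real rise.

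Would the planned checks look any different if the kit were not detecting mouse gastrin at all? Possibly not. Blanks lack serum, recovery of the human standard shows only that added human peptide is measurable, and a cross-reacting substance can dilute in parallel. They catch many matrix effects, but none identifies the native signal.

The remaining steps trouble me less. Fasting and isoflurane are matched, cold handling limits degradation, and insulin staining suits the measurement of beta-cell area. A parallel rise would not prove causation, but you are only deciding what to pursue.

I see a substantial risk of pursuing or dropping gastrin for the wrong reason, although I cannot say that this kit fails. I would proceed only after two checks. First, test serum from gastrin-knockout mice, ideally on both diets, which should read near blank. Second, confirm a clear rise in wild-type mice given omeprazole, which raises their own gastrin. If either fails, the study needs an assay that passes both.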